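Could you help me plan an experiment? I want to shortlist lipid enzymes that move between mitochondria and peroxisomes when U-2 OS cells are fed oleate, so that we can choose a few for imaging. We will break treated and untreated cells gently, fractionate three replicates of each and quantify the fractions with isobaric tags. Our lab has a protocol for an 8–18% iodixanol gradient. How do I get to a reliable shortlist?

First make sure the two organelles give well-separated profiles, because an enzyme moving between similar profiles barely changes its signal. In gently lysed osteosarcoma cells, finely stepped differential centrifugation separates this pair better than your gradient, although the gradient distinguishes them and resolves more overall.

Results differ between labs, and in mouse liver, pelleting followed by denser iodixanol works well. Pilot both your treated and untreated cells as follows.

1. Lyse in isotonic, detergent-free sucrose with a ball-bearing homogeniser, and clear at 200 × g.
2. Take nine pellets at rising force, ending at 120,000 × g, and keep the supernatant.
3. Blot every fraction for mitochondrial, peroxisomal, endoplasmic reticulum (ER), lysosomal and endosomal markers.

ER runs near peroxisomes, and endosomal proteins pellet with them in another human line, so a shift towards that profile does not alone prove arrival in peroxisomes.

If your pair overlaps, pilot pelleting followed by denser iodixanol before ranking anything. If both separate reproducibly from each other and the other markers, quantify each replicate in one multiplex, normalise profiles to sum to one, and shortlist enzymes that shift consistently.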